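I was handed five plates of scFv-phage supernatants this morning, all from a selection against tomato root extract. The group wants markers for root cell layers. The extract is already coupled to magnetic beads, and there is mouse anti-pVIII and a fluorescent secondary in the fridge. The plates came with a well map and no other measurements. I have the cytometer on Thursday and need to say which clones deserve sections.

Fluorescence comes from every labelled phage on a bead, including those merely stuck there, so washing before staining could make my richest cultures look positive. I'll put anti-pVIII, at 1 µg/mL, straight into the bead and phage mixture, shake for an hour, and only then wash. Free phage probably mop up spare antibody, steadying background while binders still show. That is unproven, and roots are new territory, so first I'll try both orders on scFv-free phage from 10^8 to 10^10/mL. I'll keep the flatter, steadier baseline, checking a known binder too if we have one.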